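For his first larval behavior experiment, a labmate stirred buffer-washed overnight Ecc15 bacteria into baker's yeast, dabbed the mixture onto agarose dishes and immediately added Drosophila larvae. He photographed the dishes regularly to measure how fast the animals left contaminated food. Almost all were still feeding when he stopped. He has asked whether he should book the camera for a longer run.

He should change the dishes first. Agarose can erase this response, apparently because stationary-phase Ecc15 must resume metabolism to become aversive and cannot do so on yeast paste alone. Longer filming supplies no nutrients.

I recommend placing 100 µL of the mixture on LB agar, waiting 30 minutes at room temperature, and then adding larvae. He should track departures in darkness for at least 2.5 hours, alongside the same mixture on agarose and clean yeast on LB. With heavy contamination, most should leave the live patch on LB while the others stay put.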